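To measure how often the yeast element Ty1 jumps, geneticists count cells in which a jump has conferred growth without histidine. The change is heritable, yet its frequency falls as cultures are regrown, probably because Ty1 activity is costly and unmarked cells pull ahead. Late counts therefore understate jumping.

Whenever types reproduce unequally, an endpoint reflects their competition as well as the starting material. Bear this in mind when validating binding sites.

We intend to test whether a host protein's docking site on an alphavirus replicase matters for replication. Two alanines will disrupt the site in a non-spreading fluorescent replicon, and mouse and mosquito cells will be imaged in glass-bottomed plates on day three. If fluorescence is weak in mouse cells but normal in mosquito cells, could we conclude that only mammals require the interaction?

Mutant RNAs, like marked yeast, may lose their share as the population expands. Here, though, the winners also carry the reporter, so the reading errs upward. Wildtype sequence can replace a double-alanine replicon within 48 to 72 hours in one host alone, and a site needed by both would then seem dispensable in mosquitoes. Harvesting early helps, as in yeast, but cannot identify the glowing genome. Before drawing conclusions:

1. Save input transcript, and collect RNA with images at 4, 12, 24, 48 and 72 hours.
2. Remove template DNA and sequence across the site wherever there is fluorescence. Confirm that RNA levels clearly exceed a polymerase-dead control, since leftover input can mask revertants.
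3. If wildtype peaks increase, score reversion and repeat from a fresh, verified clone to address contamination.
4. Accept tolerance only if the whole sequence is stable and early kinetics match wildtype.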